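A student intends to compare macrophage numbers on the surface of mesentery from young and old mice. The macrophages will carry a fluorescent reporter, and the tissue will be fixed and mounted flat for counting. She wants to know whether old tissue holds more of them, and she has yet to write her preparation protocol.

**Which step should she examine first?**
She should examine washing. On fixed fly wing discs, a few gentle washes leave more hemocytes on competing discs than on wildtype ones, and further washing depletes both. Those results differ between labs, and in mesentery this is a risk to test.

**How can she test it?**
She fixes both groups together and counts after zero, four and ten gentle 10-minute washes. A changing old-to-young ratio suggests unequal retention.

**What should she then do?**
She should keep fixation and washing constant and report unwashed and washed counts, without equating retention with recruitment.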